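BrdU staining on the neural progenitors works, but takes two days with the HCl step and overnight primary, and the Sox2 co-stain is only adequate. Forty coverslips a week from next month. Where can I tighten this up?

I'd switch to EdU, which removes the acid step that is probably hurting Sox2 and fits into one day.

1. Pulse with 10 µM EdU for your usual short labelling time.
2. Fix in 4% PFA for 15 minutes and permeabilise in 0.5% Triton for 20.
3. Click for 30 minutes on 30 µl drops on Parafilm to stretch the kit, using freshly mixed cocktail.
4. Wash, block for 30 minutes, then give Sox2 primary two hours at room temperature and secondary with DAPI one hour.

Compare both methods on a few coverslips before next month. Fixed coverslips keep in PBS at 4°C, so you can stain all forty in one weekly batch.

If you need BrdU for continuity or long chases, replace HCl with citrate, pH 6, at 95°C for 15 minutes, and try both primaries together for two hours.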